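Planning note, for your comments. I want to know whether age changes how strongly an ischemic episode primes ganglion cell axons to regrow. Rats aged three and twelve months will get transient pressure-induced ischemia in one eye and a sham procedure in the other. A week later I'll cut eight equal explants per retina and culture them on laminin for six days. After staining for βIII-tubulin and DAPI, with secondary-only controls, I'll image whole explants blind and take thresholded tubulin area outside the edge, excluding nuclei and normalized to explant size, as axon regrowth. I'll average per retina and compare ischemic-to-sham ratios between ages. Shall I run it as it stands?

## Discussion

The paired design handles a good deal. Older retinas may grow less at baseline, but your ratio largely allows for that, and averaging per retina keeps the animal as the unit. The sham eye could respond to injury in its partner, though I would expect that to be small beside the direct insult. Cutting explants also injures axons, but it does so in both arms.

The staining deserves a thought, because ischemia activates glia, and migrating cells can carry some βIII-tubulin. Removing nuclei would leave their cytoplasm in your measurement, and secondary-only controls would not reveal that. Would your ratio cancel it? Only if glia contributed proportionally in both eyes, yet it is the ischemic eye whose glia are activated. More Müller cells and astrocytes are likely to migrate from those explants, so tubulin area could rise without a single extra axon. If that reaction varies with age, it would pass for a difference in priming. I can't say how large the glial share will be, and blinding would not reduce it.

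Sorting by shape is tempting, but a long glial process can resemble an axon while its nucleus stays inside the explant. You need a marker to tell them apart.

So I would change the readout before running this. Co-stain for GFAP and count only thin, continuous, tubulin-positive, GFAP-negative fibers crossing a fixed line, with 200 µm from the edge being a practical convention. Axons can run along glia, so resolve overlaps in confocal sections instead of deleting every GFAP-positive pixel. Then compare the ischemic-to-sham ratios of those counts between ages, reporting glial outgrowth separately.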